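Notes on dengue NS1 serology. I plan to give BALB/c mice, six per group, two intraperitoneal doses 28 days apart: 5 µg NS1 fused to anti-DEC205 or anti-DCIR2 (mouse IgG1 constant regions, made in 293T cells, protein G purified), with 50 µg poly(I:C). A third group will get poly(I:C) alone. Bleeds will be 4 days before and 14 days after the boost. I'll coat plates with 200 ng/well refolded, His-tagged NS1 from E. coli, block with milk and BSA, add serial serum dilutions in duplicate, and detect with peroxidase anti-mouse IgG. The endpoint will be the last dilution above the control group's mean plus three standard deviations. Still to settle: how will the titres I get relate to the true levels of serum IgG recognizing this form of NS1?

The signal depends on mouse IgG remaining bound to the coated well, so the question is whether anything besides elicited anti-NS1 antibody could contribute appreciably. One candidate is a response to the carriers, which the poly(I:C) group would not reproduce. Their mouse constant regions should be weakly immunogenic, and although their variable regions or traces of 293T protein may elicit antibodies, those targets are absent from a plate coated with bacterial NS1. Conversely, the mice were not immunized with the coating preparation's E. coli contaminants. To shift an endpoint, cross-reactive IgG would have to rival specific binding at high serum dilution, which is unlikely. General adjuvant-driven background is already included in the cutoff.

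The injected fusion is itself mouse IgG and might stick to the coat through its NS1. However, 5 µg distributed through roughly 2 mL gives at most a few micrograms per millilitre initially. The bleeds come 24 and 14 days after dosing, following receptor-mediated uptake and clearance, and the remainder is then diluted. It should neither add appreciable signal nor absorb much of the elicited antibody.

Refolded bacterial NS1 lacks glycans and may lack some native conformational epitopes. That could matter for claims about native viral NS1, but it does not bias a measurement defined as IgG recognizing this preparation, and both groups face the same coat.

The titres should therefore be a sound relative measure of serum IgG recognizing this form of NS1, with higher levels giving roughly proportionally higher endpoints and no substantial inflation from the carriers. They reflect avidity as well as concentration and are resolved to about one dilution step, so they should be reported as reciprocal endpoint titres rather than absolute concentrations. The plan is suitable as written for comparing the groups and measuring the rise after boosting.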